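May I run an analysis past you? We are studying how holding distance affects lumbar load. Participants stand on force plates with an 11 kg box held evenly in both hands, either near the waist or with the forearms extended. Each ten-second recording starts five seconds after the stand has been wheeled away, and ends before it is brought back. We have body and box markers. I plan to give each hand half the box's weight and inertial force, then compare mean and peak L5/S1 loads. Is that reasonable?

A box's mass and acceleration determine the total hand force whenever the hands are its only support. Trouble arises during pickup and placement, when a surface takes an unknown share. In the first and last quarters of a full lift, that can raise calculated spinal peaks by up to about a quarter and move them towards the transfers.

Your stand is away for the entire recording, so no load is being shared, and the hold is symmetric. Go ahead as planned.

Obtain the box's acceleration a from its markers and apply F = −(m/2)(a − g) at each hand, with m equal to 11 kg and g the gravity vector. For a motionless box, that is about 54 N downwards per hand. Run inverse dynamics with your measured ground reactions, then compare means and peaks over the full ten seconds. You do not need instrumented handles for this.

Experience with modelled hand forces varies between labs, so make the routine check that the peak vertical pelvis residual, the model's leftover balancing force, is below 5% of peak net external force.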